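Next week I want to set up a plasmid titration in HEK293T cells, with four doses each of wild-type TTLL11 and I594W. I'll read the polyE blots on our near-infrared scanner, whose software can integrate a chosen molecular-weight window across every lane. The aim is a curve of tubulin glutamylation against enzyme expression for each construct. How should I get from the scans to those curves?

A quick integration of the tubulin window could put the I594W curve much too high. These cells give an unidentified polyE band between α- and β-tubulin, and it survives with I594W even though tubulin modification falls markedly. Fluorescence detection will add it to the total just as any other detection would. Automatic peak naming is no safer, since the second peak down could be labelled β by mistake.

I need physical separation first, so I'll pour a 10% low-bis gel at pH 9. I'll put polyE in one channel and anti-α-tubulin in the other, then repeat the pairing with anti-β-tubulin on duplicate lanes. Empty vector and E441G will show the background, although subtracting them can't remove a band that depends on active TTLL11.

Each lane gets three narrow boxes. At matched enzyme expression, I expect the outer two to weaken with I594W while the central one remains. If the mutant looks like wild type, I'll revisit my assignments and expression measurements. The curves will show α plus β, normalised to tubulin loading, with the central box left out.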